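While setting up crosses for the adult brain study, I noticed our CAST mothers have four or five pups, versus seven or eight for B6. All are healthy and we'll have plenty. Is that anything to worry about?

No, that's normal. CAST is a wild-derived strain with smaller litters than B6, and four or five healthy pups is a good result. Since you'll have plenty, carry on as planned.

Just record litter size and litter of origin for each animal, and draw your samples from at least three litters in each cross direction, so that no single mother dominates the results.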